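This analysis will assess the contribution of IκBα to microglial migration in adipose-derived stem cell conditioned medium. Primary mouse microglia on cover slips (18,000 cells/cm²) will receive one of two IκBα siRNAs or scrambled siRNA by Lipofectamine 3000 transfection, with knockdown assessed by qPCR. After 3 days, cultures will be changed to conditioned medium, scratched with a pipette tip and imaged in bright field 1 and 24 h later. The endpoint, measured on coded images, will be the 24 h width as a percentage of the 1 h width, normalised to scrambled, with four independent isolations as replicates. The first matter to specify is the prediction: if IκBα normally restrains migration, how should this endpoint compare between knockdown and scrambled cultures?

Your final number depends on where the cells end up, so it helps to follow them from transfection onwards. The siRNA first lowers IκBα mRNA, and the short-lived protein should follow well within three days. Freed NF-κB drives new IκBα transcription, which could blunt the knockdown, but those transcripts are also siRNA targets. If your qPCR shows good suppression around the time of scratching, feedback is more likely to reduce the effect than erase it.

During that wait and the assay itself, cells can also divide, die or detach and leave with the medium change. NF-κB affects survival, and conditioned medium may promote division, so cell number could contribute to closure. However, primary microglia usually divide slowly relative to your 23-hour window, while they can crawl many cell lengths, and both groups receive the same medium. It would take a substantial knockdown-specific change in number to override a real migration effect. Counting cells away from the scratch in your 1 and 24 h images would reveal that, including any difference accumulated beforehand.

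The tip then removes a strip of cells, and those left behind define your edges. At 18,000 cells/cm², they are roughly 75 µm apart, so the edges will be ragged and cells will enter individually. A scratch several hundred micrometres wide should still be distinguishable if you apply a fixed edge rule and average along its length. Dividing by the 1 h width then accounts for much of the variation in the starting gap, while discarding little of the migration.

If IκBα restrains migration, you should predict a lower endpoint with both siRNAs than with scrambled, because faster cells leave less of the gap open. For illustration, 40% remaining after knockdown against 60% with scrambled gives a normalised value of 0.67, or 67% of control.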